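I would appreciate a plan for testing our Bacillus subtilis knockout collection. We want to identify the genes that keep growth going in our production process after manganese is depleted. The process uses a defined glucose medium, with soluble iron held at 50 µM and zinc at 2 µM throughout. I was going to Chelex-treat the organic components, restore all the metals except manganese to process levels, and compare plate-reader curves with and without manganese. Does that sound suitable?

Your process holds iron at 50 µM throughout, so the genes you care about are those needed while iron is abundant. Leaving out manganese alone is the right design.

Restoring iron can be a problem in a general search for genes that cope with manganese scarcity, because even 1 µM may rescue some mutants and hide them. In your fermenter, those mutants would receive the same help. Removing iron and zinc would uncover requirements under conditions your cells never meet.

Go ahead with the medium you describe, keeping glucose and the other metals at process levels. Use high-purity salts, since iron stocks can carry manganese. Preculture without manganese to reduce carryover, then dilute 1:100 into replicate wells with and without it. Check in a pilot that the omission really limits the cells, using wild-type growth or a starvation reporter.

Take blank-corrected optical densities before the plateau and divide each mutant's value by that of wild type in the same medium. Select strains below one without manganese and closer to one with it. Confirm them by complementation, and report them as genes supporting low-manganese growth under iron-replete conditions.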